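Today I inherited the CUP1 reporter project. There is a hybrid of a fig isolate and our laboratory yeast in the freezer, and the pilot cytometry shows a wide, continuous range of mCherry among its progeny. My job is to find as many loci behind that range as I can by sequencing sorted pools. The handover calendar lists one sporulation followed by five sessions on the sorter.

Five sorts would keep enriching the same chromosome blocks. Any block holding both a brightening and a dimming allele could look neutral throughout, so I need crossovers first.

I will mate the spores randomly in bulk and sporulate again, twice, with large numbers and no selection. Then I will take the 5% tails of size-corrected mCherry, re-sorting only if days remain. That should expose more loci and locate them better.

Not every lab sees this gain, so I will save some first-round spores, sort them identically, and compare the maps.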